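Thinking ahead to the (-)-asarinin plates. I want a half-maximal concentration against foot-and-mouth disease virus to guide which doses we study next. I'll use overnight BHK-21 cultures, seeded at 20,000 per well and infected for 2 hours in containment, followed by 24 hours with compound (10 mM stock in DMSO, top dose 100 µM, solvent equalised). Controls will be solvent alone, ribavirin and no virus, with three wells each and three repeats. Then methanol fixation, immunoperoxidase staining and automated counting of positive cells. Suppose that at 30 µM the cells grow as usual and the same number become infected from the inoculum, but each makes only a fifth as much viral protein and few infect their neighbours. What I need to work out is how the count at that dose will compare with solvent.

Your count starts with cells infected by the inoculum, which are equal in both groups. Over 24 hours, this virus completes several cycles, so solvent wells add many secondary infections while treated wells add few. That gap would vanish if the inoculum infected nearly every cell, but spread to neighbours implies that uninfected cells remain.

Infected cells must then stay attached through fixation and washing. This virus rounds and detaches BHK-21 cells, so solvent wells will lose some positives. Reversing the comparison would take destruction of most of the monolayer, which would be obvious beside your no-virus wells. Toxicity could also remove cells, but normal growth excludes that at 30 µM, although 100 µM needs its own viability check.

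Finally, staining and thresholding turn protein into a yes or no. Cells with a fifth as much antigen may still score fully, while any that fall below threshold lower the count further.

Expect a count well below solvent, near the number initially infected or somewhat under it, provided the solvent monolayer is largely intact at fixation. It need not be a fifth, because the drop mainly reflects blocked spread. Your half-maximal concentration probably lies below 30 µM and will be specific to this inoculum and timing.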